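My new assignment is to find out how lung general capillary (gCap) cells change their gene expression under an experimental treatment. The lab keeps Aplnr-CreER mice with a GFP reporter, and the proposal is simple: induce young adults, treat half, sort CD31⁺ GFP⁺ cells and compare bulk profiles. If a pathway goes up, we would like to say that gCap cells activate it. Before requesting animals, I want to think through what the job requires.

A bulk profile combines every cell type in the tube, and Aplnr-CreER labels more than gCap cells in mouse lung. Roughly 4% of labeled cells in sections belong to arteries and veins. That sounds negligible until I remember that Lats1/2 deletion with this driver produces mainly venous lesions. A small compartment can carry the effect.

My instinct would be to show strong capillary markers and move on. But the labeled arterial and venous cells share many gCap transcripts, with Gpihbp1 and Npr3 among them in veins. I would get a reassuring answer whether or not those cells were present.

What I need most is location. I'll keep reporter lungs from each group, matched for age and treatment, and look for the pathway's key transcripts or proteins in GFP⁺ cells. Anatomy together with Slc6a2 and αSMA staining will identify the veins and arteries. A rise across labeled capillaries supports our claim, while a rise confined to veins makes it a venous finding.

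Since carryover could change our conclusion, I also want a tighter sort. The first thing to try is adding CDed-marker gates, specifically CD157⁻ and Kit-high. These are only candidates, so I'll measure purity and yield in treated and control lungs. I must inspect the rejected cells too, because activated gCap cells may fall below the Kit cutoff.

My fallback is more expensive but works, even after injury. I would deplete CD45⁺ cells from dissociated lung, sequence single cells, cluster, and map the reporter transcript. Bst1, Slc6a2 and Amigo2 together identify veins, and I would analyze labeled gCap cells apart from the arterial and venous ones.

I'll request animals for the main sort, matched histology and a small gating pilot. The CD31⁺ GFP⁺ population goes into the proposal as gCap-enriched Aplnr-lineage endothelium, and the pilot gets booked first.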